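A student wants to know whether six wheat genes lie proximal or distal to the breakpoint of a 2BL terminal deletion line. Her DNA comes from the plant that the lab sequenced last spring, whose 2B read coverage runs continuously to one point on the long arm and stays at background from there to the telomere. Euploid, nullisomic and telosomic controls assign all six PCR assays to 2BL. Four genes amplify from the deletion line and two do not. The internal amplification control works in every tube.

**1. When can a band from a deletion line give the wrong position for a gene?**

It can happen when the broken chromosome has picked up a distal fragment too small to show by banding. Genes on that fragment amplify and so appear proximal. For a line known only from cytology, a proximal call therefore also needs bands from lines with more distal breaks.

**2. Does this student need those additional lines?**

She does not. Sequencing has already surveyed the whole arm in the very plant she is testing. A retained distal piece would have appeared as an island of coverage beyond the break, wherever it had become attached, and the coverage there stays at background. Her boundary is also defined by sequence, so nothing rests on a published fraction length.

**3. What should she report?**

She should report the four amplifying genes as proximal to the breakpoint and the other two as distal. The aneuploid controls establish the arm, and the internal control shows that the negative reactions worked. This one line answers her question.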